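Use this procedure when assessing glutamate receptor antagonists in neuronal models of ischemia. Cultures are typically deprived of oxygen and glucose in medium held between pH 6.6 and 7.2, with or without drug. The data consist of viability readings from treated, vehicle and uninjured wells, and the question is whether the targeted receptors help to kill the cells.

Taking unchanged survival as proof that the receptors are uninvolved overlooks a second route to injury. Antagonist treatment can increase activity of acid-sensing ion channel 1a (ASIC1a), directly or through glutamate.

1. Read the bottle and choose pure D-AP5 at 50 µM. The L-isomer in DL-AP5 potentiates ASIC1a under mild acidosis, as glutamate, aspartate, NMDA and AMPA do.
2. Adjust all media to within 0.02 pH units after drug addition, because a 0.1-unit difference can reproduce that potentiation.
3. Test vehicle and D-AP5 both alone and alongside the ASIC1a inhibitor psalmotoxin-1 at 100 ng/mL. If D-AP5 helps only alongside the inhibitor, ASIC1a may have been concealing an NMDA receptor contribution.
4. Collect medium for a glutamate assay. Combined D-AP5, NBQX and LY341495 can raise glutamate severalfold during deprivation and increase ASIC-dependent death, although none potentiates the channel directly.
5. Repeat any negative DL-AP5 experiment with each isomer separately. The evidence base is small, and it remains an inference that L-AP5 offsets protection.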